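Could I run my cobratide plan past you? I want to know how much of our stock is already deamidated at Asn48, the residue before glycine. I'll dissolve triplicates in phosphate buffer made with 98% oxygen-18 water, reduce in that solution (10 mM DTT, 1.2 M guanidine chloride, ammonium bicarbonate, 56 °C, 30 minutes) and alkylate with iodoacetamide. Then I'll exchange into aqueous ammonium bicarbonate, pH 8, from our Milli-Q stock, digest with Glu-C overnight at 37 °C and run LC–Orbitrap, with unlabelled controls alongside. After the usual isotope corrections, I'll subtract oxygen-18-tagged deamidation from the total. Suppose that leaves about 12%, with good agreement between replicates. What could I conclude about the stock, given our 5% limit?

I need to work out which water is present whenever Asn48 can deamidate. Hydrolysis of the succinimide takes an oxygen from the solvent, so deamidation in oxygen-18 water adds about 3 Da, against about 1 Da in ordinary water. Damage during the 56 °C reduction is therefore tagged and can be subtracted. The isotope envelopes overlap and the label is only 98%, but with the controls and corrections I'd expect a small error, well short of the seven points between 12% and 5%.

The exchange into Milli-Q bicarbonate worries me much more. From then on, any new deamidation adds 1 Da, exactly like that already in the stock. This unlabelled stage is also the longest, with the disulfides gone and a flexible Asn-Gly sequence held overnight at pH 8 and 37 °C. Such peptides have half-lives of roughly a day to a few days under similar conditions, so my rough estimate is that 10% to several tens of percent could convert. That could supply the entire 12%. The unlabelled controls undergo the same reaction, and replicates would agree because they all incubate for the same time.

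So I couldn't conclude that the stock fails the 5% limit, or that it passes. The 12% is original deamidation plus digestion artefact, making it roughly an upper bound, and the true value is probably much lower. I'd repeat the work with the exchange buffer, enzyme and digestion all in oxygen-18 water, then acidify and analyse promptly. Glu-C will also put up to two labelled oxygens into new peptide C-termini, so I'd correct for that or use fragment ions that contain Asn48 but exclude the C-terminus. Alternatively, I'd keep the labelled reduction and digest in ammonium acetate near pH 4, where Glu-C still works and deamidation is slow, using a short time course to confirm that the value stays flat before comparing it with 5%.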